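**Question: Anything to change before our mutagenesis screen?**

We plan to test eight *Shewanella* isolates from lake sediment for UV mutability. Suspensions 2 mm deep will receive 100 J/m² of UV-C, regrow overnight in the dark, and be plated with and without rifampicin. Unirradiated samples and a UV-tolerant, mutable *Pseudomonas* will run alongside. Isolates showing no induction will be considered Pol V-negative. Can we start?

**Best answer**

You are using one harsh condition, vouched for by a control that may withstand it better than your samples. Forcing a step can reduce its yield while a robust control still looks fine. Overnight hot lysis of dried blood does this, for unknown reasons: human DNA recovery improves while scarce malaria parasite DNA becomes undetectable.

Your *Pseudomonas* could likewise respond while sensitive isolates give false negatives, probably because too few potential mutants survive. I only suspect this for *Shewanella*, but some pseudomonads with little or no induction at 100 J/m² show fivefold or much more at 5 J/m². Even several Pol V operons do not guarantee UV tolerance, and a high-dose negative is poor evidence that the polymerase is absent.

Add 2, 5, 10 and 20 J/m² at the same density and depth, and count survivors before regrowth. If the lowest dose gives the strongest induction or still kills heavily, go lower before calling anything negative.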